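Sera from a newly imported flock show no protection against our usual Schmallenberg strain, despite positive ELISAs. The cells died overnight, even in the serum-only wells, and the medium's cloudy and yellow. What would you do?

This looks like bacterial contamination, so I'd void the run. It says nothing about the flock's neutralizing antibodies. Your cell-only wells and a look under phase contrast should help locate the source.

1. If only wells containing flock serum are affected, the sera are probably contaminated. Spin fresh aliquots at about 10,000 g for five minutes, pass them through a 0.22 µm low-binding filter and heat at 56 °C for 30 minutes. Heating alone won't sterilize them.
2. If cell-only wells are cloudy too, suspect the medium, fetal bovine serum, cells or handling. Discard opened reagents, clean the cabinet and incubator, and thaw fresh cells.
3. If cells still die at low serum dilutions once the medium stays clear, there is also serum toxicity. Use preformed monolayers and replace the inoculum with fresh medium after one to two hours.

Before repeating, put the sera, medium and cell supernatant on blood agar overnight. Then test a few sera with gentamicin at 50 µg/mL, including serum-only wells, cell controls, a known positive and a back-titration. Filter the positive control too, to check for loss of titer.

If the samples are badly hemolyzed or remain toxic, rebleed and separate promptly. Should a clean run still disagree with the ELISA, ask a reference laboratory about related Simbu serogroup viruses, which can cross-react and would matter in imported animals.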